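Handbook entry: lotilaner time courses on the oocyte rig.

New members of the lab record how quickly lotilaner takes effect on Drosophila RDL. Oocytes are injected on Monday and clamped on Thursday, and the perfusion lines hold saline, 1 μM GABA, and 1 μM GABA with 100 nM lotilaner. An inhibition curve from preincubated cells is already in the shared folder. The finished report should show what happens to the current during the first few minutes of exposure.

Report the first drug pulse separately, and expect it to exceed control. Lotilaner arriving with low GABA raises the first peak to roughly 130%, and only later peaks fall to about 70%. The preincubation curve misses this rise and overstates early block.

1. Confirm from a GABA curve that 1 μM is around EC10 or below, which limits desensitization and leaves room for potentiation.
2. Use a never-exposed oocyte, because each cell has only one first contact.
3. Give five 30-second GABA pulses at one-minute intervals to establish a stable baseline.
4. Continue with two to five pulses of drug and GABA together, since drug given beforehand would hide the rise.
5. Express each peak and end-of-pulse current as 100 × test / corresponding current in the last control pulse. Keep pulses separate, because averaging cancels opposite effects.
6. Check for artifacts in fresh cells. Fipronil should inhibit immediately, and the chirally pure inactive enantiomer should stay within about 10% of control.

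The evidence is narrow, so retest whenever you change the drug, receptor or concentrations.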